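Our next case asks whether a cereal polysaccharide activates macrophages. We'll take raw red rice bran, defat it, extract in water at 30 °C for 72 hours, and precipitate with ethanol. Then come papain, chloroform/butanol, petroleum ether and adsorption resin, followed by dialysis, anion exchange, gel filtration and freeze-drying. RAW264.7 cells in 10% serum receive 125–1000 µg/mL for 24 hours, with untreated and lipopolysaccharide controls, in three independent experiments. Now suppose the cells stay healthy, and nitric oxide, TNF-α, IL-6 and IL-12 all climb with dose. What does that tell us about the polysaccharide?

The interpretation depends on what else could be in the final powder. Raw bran carries bacteria, including Gram-negative species, and defatting does not reliably sterilise it. Three days in water at 30 °C is effectively a bacterial culture, so the extract is likely to contain abundant endotoxin, along with lipoproteins and possibly microbial polysaccharides.

The purification cannot be assumed to remove these. Lipopolysaccharide precipitates with ethanol, resists papain and can remain in the aqueous phase during solvent washes. Its negatively charged aggregates are retained by dialysis and can accompany large polysaccharides through both columns. The resin and chromatography may lower the burden, but removal would have to be nearly complete.

RAW264.7 cells respond to roughly 1 ng/mL of endotoxin or less, helped by the binding protein in serum. At 1000 µg/mL of product, that is one part per million, and at the lowest dose only eight. Contamination above this level is likely after such an extraction and would escape routine compositional analysis. It would raise nitric oxide and these cytokines with dose while leaving the cells healthy. The lipopolysaccharide control shows only that the cells can respond.

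The result therefore shows that the preparation activates macrophages, but it does not establish any activity of the rice polysaccharide, and microbial contamination could readily explain all of it. The next step is a short hot or cold extraction using pyrogen-free materials, followed by a recombinant factor C assay with spike recovery, which avoids glucan interference. Activity should then be compared with a matching endotoxin dose and retested with polymyxin B and after selective digestion of the polysaccharide, using lipopolysaccharide-spiked controls. TLR4 blockade alone would not decide the matter, since either substance might use that receptor.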